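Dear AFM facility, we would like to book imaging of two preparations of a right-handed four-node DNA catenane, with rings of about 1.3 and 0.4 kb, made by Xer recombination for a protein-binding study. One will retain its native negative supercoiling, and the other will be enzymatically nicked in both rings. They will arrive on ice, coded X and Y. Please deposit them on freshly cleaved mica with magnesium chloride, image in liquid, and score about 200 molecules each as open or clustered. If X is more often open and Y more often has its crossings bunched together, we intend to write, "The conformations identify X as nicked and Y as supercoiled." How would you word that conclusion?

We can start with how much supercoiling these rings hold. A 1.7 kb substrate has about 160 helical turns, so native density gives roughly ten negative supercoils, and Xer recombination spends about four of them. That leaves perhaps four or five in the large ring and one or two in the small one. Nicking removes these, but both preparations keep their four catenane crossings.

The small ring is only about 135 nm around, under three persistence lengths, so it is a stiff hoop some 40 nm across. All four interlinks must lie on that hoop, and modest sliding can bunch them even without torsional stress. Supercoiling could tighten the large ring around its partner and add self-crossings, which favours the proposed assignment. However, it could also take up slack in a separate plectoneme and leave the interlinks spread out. Do the interlinks and the supercoils coil the large ring in the same sense? Right-handed catenation tends to induce positive writhe. A nicked ring is free to follow, folding into a loop that gathers the crossings, whereas negative supercoiling opposes that fold. The outcome therefore depends on whether enough negative plectonemes survive deposition to make the intact molecule look crowded anyway.

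We cannot calculate that balance, and have to rely on what has been observed experimentally. On magnesium-treated mica, small supercoiled DNA tends to lose most of its self-crossings, and catenanes of this type tend to cluster more when nicked. The evidence covers little beyond this geometry, and the writhe explanation is plausible but unconfirmed. Decoding your tubes will test the direction at no cost.

Your assignment is probably backwards. We would write, "On magnesium-treated mica, X was more often open and Y more often clustered, suggesting that X is supercoiled and Y is nicked," giving the percentages. Once scoring is locked, confirm this against the preparation records.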